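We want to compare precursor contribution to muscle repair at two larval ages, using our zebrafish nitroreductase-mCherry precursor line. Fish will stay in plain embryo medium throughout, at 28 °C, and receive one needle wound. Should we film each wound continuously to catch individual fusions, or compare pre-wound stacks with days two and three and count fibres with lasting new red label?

Both rely on a marker passing between cells, so consider whether it has a second route. Natural killer cells, for instance, pick up a T cell marker by contact and get misclassified. In your line, metronidazole ablation followed by wounding can transiently redden existing fibres without fusion, probably because they absorb mCherry from dying precursors. Those fibres have to be dropped from lineage counts.

But that takes ablation together with injury, and your fish never meet the drug. Wounding alone doesn't reproduce it, so continuous filming would cost you throughput for little gain. Take the second option. Image the same myotomes with constant settings, count the fibres that gain and keep red label, and compare the counts per larva between ages.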